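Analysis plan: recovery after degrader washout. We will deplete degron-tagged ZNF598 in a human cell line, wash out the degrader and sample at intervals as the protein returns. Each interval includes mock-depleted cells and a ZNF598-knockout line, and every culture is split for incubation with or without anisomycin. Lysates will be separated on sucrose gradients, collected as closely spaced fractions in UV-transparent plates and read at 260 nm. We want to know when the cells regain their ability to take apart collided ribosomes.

The endpoint will be the anisomycin-induced movement of material out of polysomes and into both 60S and 80S, because this is what ZNF598 loss suppresses. The 80S peak counts even though a simple splitting model predicts only free subunits.

We will not time recovery by the return of halfmers, which are mRNAs carrying an extra 40S subunit. Anisomycin produces them even in knockout cells, so scoring them would make fully depleted cultures look partly recovered. Scaling them to the knockout would mean dividing by a near-zero difference and amplifying noise.

1. We will pilot anisomycin near 500 nM and fix the exposure time that best separates mock-depleted from knockout cells.
2. We will subtract a blank gradient, reconstruct each profile and confirm that the fractions resolve 60S, 80S and halfmer shoulders. Halfmers will be separated by one fixed rule and reported alone.
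3. We will express 60S, 80S and polysomes as fractions of total ribosomal absorbance.
4. For each region, Δ will be the anisomycin fraction minus its matched unstressed fraction. The knockout Δ will be measured, since it need not be zero.
5. At each interval, remaining inhibition will be 100 × (Δmock − Δwashout)/(Δmock − Δknockout).
6. We will average the regions whose control separation clearly exceeds replicate noise, taking uncertainty from biological replicates. Recovery should lower polysomes and raise both 60S and 80S under anisomycin.
7. We will inspect unstressed profiles, because reduced ribosome loading could mimic continuing inhibition. If they shift, we will assess elongation by harringtonine runoff with puromycin labelling.
8. Knockout cells will also undergo treatment and washout, where any ZNF598-dependent effect should disappear.

Support for these directions is limited to gene deletion in one cell line, and the composite is unvalidated for acute depletion. We will check that the three regions agree and will not assume that the score tracks protein abundance linearly.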